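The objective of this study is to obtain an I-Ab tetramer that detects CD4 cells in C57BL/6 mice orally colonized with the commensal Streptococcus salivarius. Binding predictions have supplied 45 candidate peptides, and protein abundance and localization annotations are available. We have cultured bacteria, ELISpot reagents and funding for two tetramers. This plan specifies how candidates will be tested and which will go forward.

Mice will be primed with peptides, and their cells will be recalled with killed bacteria. Priming with bacteria probably divides the response among so many epitopes that useful ones can go undetected. Expanding the cells first allows natural processing to be tested with enough responders.

1. We will favor abundant surface or secreted proteins. Cleaved signal peptides and candidates with a strong second binding register will receive low priority.

2. Pools of nine will be injected subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Controls will receive adjuvant only.

3. On day 12, CD4 cells purified from draining nodes and spleen will be plated at 500,000 per well with 300,000 irradiated naive splenocytes.

4. Separate wells will receive subpools of three peptides (25 µg/mL), whole killed bacteria, no antigen, an irrelevant peptide or ConA. We will titrate bacteria around 10⁸ for the best separation of immunized and control mice. Plates will be developed for IFN-γ after about 46 hours, since IL-17A alone can miss useful epitopes.

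5. Each mouse's no-antigen count will be subtracted. Passing requires both peptide and bacterial recall to exceed the corresponding adjuvant-only responses. We will not rank on peptide recall, because a highly immunogenic peptide may never be presented from bacteria.

6. Promising subpools will be used to immunize new mice. Bacterial recall cannot distinguish pool members, so remaining ambiguity will be resolved with single-peptide groups.

7. Two passing candidates will become tetramers, since either may fail. After oral colonization, we will magnetically enrich binders from draining nodes and require more CD44-high CD4 binders than in sham-treated mice, with minimal CD8 staining.

We expect most candidates to drop out. Evidence for this design is limited to one species, and its sensitivity advantage is unmeasured. The screen establishes presentation from cultured bacteria, while only step 7 establishes priming by colonization.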